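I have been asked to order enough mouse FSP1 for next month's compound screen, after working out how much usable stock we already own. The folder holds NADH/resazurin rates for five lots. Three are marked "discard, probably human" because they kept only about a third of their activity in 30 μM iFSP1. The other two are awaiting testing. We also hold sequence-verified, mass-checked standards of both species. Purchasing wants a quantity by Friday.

The quantity depends on whether those discards are justified, and I doubt they are. Whoever marked them expected the resistance seen in mouse cells. Isolated mouse enzyme is inhibited in this assay, with an IC50 of about 13 μM. That predicts 1/(1 + 30/13), or 30% remaining. Human enzyme, at 0.33 μM, should keep about 1%. These lots look like mouse, although one high dose is weak evidence.

I'll hold all five and titrate the standards across 0.01–100 μM, if soluble, under unchanged assay conditions. Fitting blank-corrected, solvent-normalized rates to 1/[1 + ([I]/IC50)^h] gives me our own IC50 values and slopes. Then I'll retest the lots at √(IC50 human × IC50 mouse), likely 2 μM, where mouse should be mostly active and human mostly inhibited. Independent repeats of the standards will set separate acceptance ranges, and intact mass will settle borderline lots.

The screen's control inhibitor also needs a curve for each species, since similar binding does not guarantee similar inhibition. I'll order only the shortfall left after retesting.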